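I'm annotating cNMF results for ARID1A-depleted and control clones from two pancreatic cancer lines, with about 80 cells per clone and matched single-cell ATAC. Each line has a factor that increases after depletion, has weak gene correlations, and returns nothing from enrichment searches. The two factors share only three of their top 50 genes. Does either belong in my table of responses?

Most people would filter on enrichment and gene overlap, but cells derepressing different genes can produce a variability axis that fails both filters. In each line, measure correlations between high-usage cells over the top 20 genes, and correlate clones' median usage with their median distance to their own centroid in principal-component space. Compare both with factors refitted after shuffling each gene across cells. Unusually low similarity and high dispersion correlation, backed by ATAC entropy, support heterogeneity if they survive depth matching and hold within depleted clones. Judge replication by those properties.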